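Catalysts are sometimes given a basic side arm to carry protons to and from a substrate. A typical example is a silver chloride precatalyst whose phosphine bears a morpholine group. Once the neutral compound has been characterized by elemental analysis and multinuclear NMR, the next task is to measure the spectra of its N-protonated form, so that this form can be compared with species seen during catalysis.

Treat the counterion as a reagent. An acid such as triflic acid offers labile silver no extra ligand, and precipitation of AgCl can pull the metal off, leaving protonated phosphine. Chilling alone does not prevent this. Hydrogen chloride supplies a second chloride, which is thought to keep silver dissolved and phosphorus-bound in a zwitterion.

1. Measure a 10 mg sample in CD₂Cl₂ at −70 °C.
2. Keeping it in dry ice, introduce 0.25 µL of 4 M HCl in dioxane per µmol of complex.
3. Measure again at −70 °C, locating the N–H by ¹H–¹⁵N HSQC.
4. Raise the temperature to −60 °C, and at most −50 °C, if the ³¹P resonance lacks structure. Resolution may come only just below decomposition.
5. Compare ³¹P spectra with and without proton decoupling. Both Ag–P and P–H splittings can approach 500 Hz, but only the silver splitting survives.

This procedure rests on a single aromatic amine ligand. Morpholine is more basic and may tolerate other acids, which step 5 can test. When making catalytic comparisons, remember that the HCl product probably carries two chlorides.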